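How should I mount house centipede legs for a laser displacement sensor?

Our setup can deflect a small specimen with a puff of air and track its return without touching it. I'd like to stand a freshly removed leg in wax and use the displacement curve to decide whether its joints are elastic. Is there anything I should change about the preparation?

**Best answer**

Mount a single joint, with both neighboring segments cut at mid-length and both openings clear of wax. An entire leg may hold hemolymph that pushes it straight, and your sensor cannot distinguish that from elasticity. In a Spirostreptus millipede, whole legs spring back although isolated joints do not, while in Lithobius forficatus both do.

Hold one stump by its side, keep it moist with PBS, and deflect the other with a few puffs. Open segments cannot retain pressure, so report the joint as elastic only if this piece returns quickly.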